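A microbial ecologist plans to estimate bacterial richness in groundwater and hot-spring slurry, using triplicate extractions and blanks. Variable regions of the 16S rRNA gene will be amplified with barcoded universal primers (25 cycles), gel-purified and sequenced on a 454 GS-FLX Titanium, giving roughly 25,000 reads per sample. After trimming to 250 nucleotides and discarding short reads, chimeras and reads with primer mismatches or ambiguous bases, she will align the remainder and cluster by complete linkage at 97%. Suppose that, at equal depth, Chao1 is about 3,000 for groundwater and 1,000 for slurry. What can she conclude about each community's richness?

Chao1 depends heavily on clusters seen only once, and this pipeline has no denoising or base-quality filtering to stop sequencing errors from creating them. Removing chimeras, short reads, primer mismatches and ambiguous bases leaves behind reads with ordinary miscalls and the homopolymer errors typical of 454.

At 97% identity over 250 nucleotides, about eight differences separate two reads. A typical read has too few errors to cross that line, but errors are concentrated in a minority of poor reads. Complete linkage adds to the splitting because every pair in a cluster must meet the threshold, so two reads from the same template with four different errors each can end up apart.

The scale is enough to matter. As a rough illustration, if just 1% of 25,000 reads formed their own clusters, there would be 250 false singletons. Chao1 adds approximately the square of the singleton count divided by twice the doubleton count to the observed richness. With 50 doubletons, those errors alone would contribute 250 observed clusters and another 625 supposedly unseen ones, which is close to the entire slurry estimate.

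Blanks reveal contamination and cannot correct this, while triplicates will simply reproduce the inflation. Equal depth helps the comparison, but the errors need not cancel, because their effect depends on which sequences are present and how abundant they are.

She therefore cannot conclude that the communities contain about 3,000 and 1,000 species-level groups, or that they differ threefold. Both figures are probably inflated by error, possibly severalfold. Groundwater may well be richer, but that ranking is provisional.

She should denoise the flowgrams or apply stringent quality filtering, use abundance-aware clustering, and sequence a known mock community at the same depth to measure the false richness that remains. If groundwater still leads, including on a measure insensitive to singletons such as inverse Simpson, she can report it as the more diverse community.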